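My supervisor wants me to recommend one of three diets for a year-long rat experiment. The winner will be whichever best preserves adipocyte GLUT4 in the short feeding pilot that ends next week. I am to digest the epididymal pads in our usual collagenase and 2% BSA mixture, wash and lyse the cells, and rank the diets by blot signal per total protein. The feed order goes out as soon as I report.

My ranking could end up reflecting which preparations retain the least albumin. Leftover BSA inflates total protein, depressing the ratio, and can produce a band I might mistake for GLUT4. Another three washes would not dependably prevent either problem. Since I only need lysates, I will digest and wash with no BSA at all. I expect similar cell recovery, but that is poorly established, so this week I will halve a spare pad, compare yields with and without BSA, and probe both lysates for it. Then I can rank the diets.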